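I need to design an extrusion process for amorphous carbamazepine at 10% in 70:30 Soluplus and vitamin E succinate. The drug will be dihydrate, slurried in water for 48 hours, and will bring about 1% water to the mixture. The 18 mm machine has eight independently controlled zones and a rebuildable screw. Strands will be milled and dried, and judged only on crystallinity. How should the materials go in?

Most people would worry about water marring the strand, but ours will be milled and dried, so its appearance hardly matters.

What I have to coordinate is two transformations, only one of which will wait for me. A melt stays available, whereas a metastable solid decays. In any such pairing, the lasting partner has to be prepared first, or the perishable one may be gone when it is needed.

The perishable partner is probably disordered carbamazepine, produced by dehydration at 40–80 °C and lost to recrystallization at about 85–90 °C. Carrier heated from cold is still too stiff at that point. Unless run very hot, a simple preblend would probably leave crystals, and I might wrongly decide that 10% is too much drug. Nor will so little water usefully thin the polymer.

I will therefore melt upstream, cool, and feed the hydrate downstream into immediate mixing. Calorimetry comes first, to locate both transitions in this batch. The carrier alone will pass two kneading blocks at 140 °C, at 5.4 g/min. From the drug port onward I will set 60 °C, and probe the arriving melt, which may be 5–10 °C warmer. Dihydrate goes in at 0.69 g/min, with a 90° block directly after the port and the screws at 200 rpm. If polarized light reveals crystals, I will strengthen the mixing or reduce the loading before raising the temperature.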